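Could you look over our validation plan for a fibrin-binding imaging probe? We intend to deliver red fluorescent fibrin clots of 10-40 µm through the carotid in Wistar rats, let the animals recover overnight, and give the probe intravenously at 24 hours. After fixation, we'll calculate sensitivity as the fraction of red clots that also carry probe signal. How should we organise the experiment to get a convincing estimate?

Give the probe early enough to fix the brains within about an hour of embolization. By 24 hours, such clots can be undetectable in rat brain despite good delivery, leaving your sensitivity without a denominator. Mix in a few polystyrene beads of a separate colour to confirm each injection. Before attempting overnight imaging, examine a few co-injected rats at 1 and 24 hours, and stain for fibrin if the red signal vanishes, since unlabelled fibrin could still bind your probe. Keep the 24-hour session only if that pilot shows lasting, labelled clots.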